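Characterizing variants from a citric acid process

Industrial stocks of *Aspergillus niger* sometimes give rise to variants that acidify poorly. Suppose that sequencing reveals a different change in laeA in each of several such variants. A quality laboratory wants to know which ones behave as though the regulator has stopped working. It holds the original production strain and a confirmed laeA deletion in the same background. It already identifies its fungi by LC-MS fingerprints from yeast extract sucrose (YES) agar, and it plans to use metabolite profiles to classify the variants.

A metabolite reports on a regulator only under conditions where its production needs that regulator. Asperrubrol, atromentin and JBIR86 need LaeA on Czapek yeast autolysate (CYA) agar. On YES, even a deletion strain makes them, so the routine fingerprint could make an inactive allele seem functional. CYA gives only slightly fewer compounds and is the better single medium for this task.

1. Prepare each liter of CYA with 30 g sucrose, 5 g yeast extract, 3 g NaNO₃, 1 g K₂HPO₄, 0.5 g each of KCl and MgSO₄·7H₂O, 10 mg each of FeSO₄·7H₂O and ZnSO₄·7H₂O, 5 mg CuSO₄·5H₂O and 15 g agar.
2. Plate the variants, production strain and deletion in replicate. Keep them dark at 25 °C for seven days, a serviceable period that has not been shown to be optimal.
3. Cut three plugs per plate and extract them with ethyl acetate, dichloromethane and methanol. Evaporate the solvent and take up the residue in methanol for LC-MS.
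4. Examine the two controls first. Accept a compound as a marker of activity only if the production strain makes it and the deletion loses it. This check matters because the pattern is known from just one laboratory lineage. If an expected loss fails to appear, move to a leaner medium.
5. Score each variant against the accepted markers. Include peaks gained by the deletion, such as aspernigrin A.
6. Measure culture pH, and repeat at controlled pH to see whether weak acidification accounts for the differences.
7. Restore an intact laeA gene to confirm that the variant allele causes the altered profile.

Use several markers, because a point mutant need not match a deletion in every respect. Tensidol B, for instance, can persist in a missense mutant on CYA although deletion abolishes it. State the medium beside every classification. YES can remain in use for routine cataloging.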